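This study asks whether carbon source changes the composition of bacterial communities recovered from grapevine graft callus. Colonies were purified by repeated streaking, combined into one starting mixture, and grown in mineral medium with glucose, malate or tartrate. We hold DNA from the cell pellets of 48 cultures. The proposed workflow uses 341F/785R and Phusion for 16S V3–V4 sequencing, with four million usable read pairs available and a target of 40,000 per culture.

A hasty plan would treat these as grapevine tissue extracts and redesign the primers, sacrificing bacterial coverage for no gain.

Redesign matters when abundant plant DNA lets chloroplast dominate the library. A reverse primer with one 3′-terminal chloroplast mismatch can then remove nearly all those reads. It needs a phosphorothioate bond between its last two bases, or non-proofreading Taq, because enzymes such as Phusion are expected to excise the mismatch. Experience across labs is mixed, so a pilot must confirm suppression before anyone assumes 30–90% bacterial reads from grapevine galls, with a largely mitochondrial remainder.

Our DNA comes from purified bacteria grown in mineral medium, so there are no host organelles to exclude. We will use ordinary 341F/785R with Phusion, include extraction blanks, and check read assignments during routine quality control.

Taking the bacterial fraction as approximately one and allowing a pooling margin of 1.5, capacity is 4,000,000 / (40,000 × 1.5), or about 66 libraries. All 48 cultures and their controls will share one run, and we will compare composition among carbon sources.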